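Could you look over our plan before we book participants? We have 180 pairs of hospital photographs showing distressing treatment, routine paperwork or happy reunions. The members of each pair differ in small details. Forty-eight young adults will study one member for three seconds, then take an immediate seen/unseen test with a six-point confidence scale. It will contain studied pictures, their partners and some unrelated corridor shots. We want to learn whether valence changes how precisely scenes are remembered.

A person can call a partner photograph unseen either because they spot the difference or because the studied version never comes to mind. Both answers can be highly confident, so your scale will mix precise memory with retrieval failure. A forgettable category could end up looking the most precisely remembered. I would revise the plan as follows.

**Change the responses first.** Use "old" for identical, "similar" for resembling a studied photograph, and "new" for entirely new. Read everyone the same script, because their interpretation of "similar" affects the outcome.

**Extend the unrelated set.** Corridors supply only a neutral baseline. You need distressing, routine and happy foils to correct each category for guessing.

**Fix the primary outcome in advance.** With partners as lures, compute P(similar | lure) − P(similar | foil) for each participant at each valence. Test valence as a repeated-measures factor.

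**Keep two secondary scores.** With repeated pictures as targets, recognition is P(old | target) − P(old | foil). Also report P(new | lure) − P(new | target) for continuity with the literature. Expect it to be smaller than in two-choice tasks. It does not measure success, and it may order emotional and neutral scenes opposite to your primary outcome.

**Inspect all the response proportions.** Lures shifting from "similar" to "old" suggest confusion with the original, while a shift to "new" suggests that it was not retrieved. Many "similar" responses to targets suggest hedging.

**Examine arousal.** Get independent arousal and valence ratings for all photographs, foils included. Split each category into higher- and lower-arousal halves with matched valence, then compare their corrected scores. The evidence linking arousal to "similar" answers is limited and could reflect bias, which your foils let you check.

Confine your conclusions to this age group, exposure and delay. Neither lure score directly measures neural pattern separation.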